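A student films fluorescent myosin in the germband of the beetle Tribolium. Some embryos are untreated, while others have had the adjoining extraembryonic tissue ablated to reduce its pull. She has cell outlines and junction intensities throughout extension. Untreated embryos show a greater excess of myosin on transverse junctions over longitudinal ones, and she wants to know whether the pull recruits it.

**1. Why does the greater excess leave her question open?**

Pulling can rotate enriched junctions into the transverse class. The score then grows even if every junction keeps the same myosin density.

**2. What should she calculate instead?**

She should fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities, taking θ from the long body axis. Strength is A = √(a² + b²), and departure from transverse is |½·atan2(−b, −a)|. Both must be calculated per cell, since opposing coefficients cancel in an average. With staging and imaging matched, she tests recruitment through A and dA/dt and tests alignment through the angle. Embryos are her replicates.

**3. What could she conclude if only the angle differed?**

Alignment would be the supported explanation, although confidence intervals might still allow modest recruitment. She cannot assume this outcome, because the evidence is sparse and reports conflict. She should check that A exceeds the floor obtained by shuffling intensities within cells, and whether stretching junctions brighten faster than unstretched controls.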